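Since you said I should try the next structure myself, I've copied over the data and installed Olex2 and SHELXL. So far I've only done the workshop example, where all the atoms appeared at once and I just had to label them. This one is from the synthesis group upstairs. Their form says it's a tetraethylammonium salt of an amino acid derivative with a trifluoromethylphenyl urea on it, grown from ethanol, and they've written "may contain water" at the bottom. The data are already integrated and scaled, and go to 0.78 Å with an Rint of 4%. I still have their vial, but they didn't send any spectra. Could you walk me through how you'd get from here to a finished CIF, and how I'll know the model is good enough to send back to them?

Open the .ins in Olex2 with its .hkl alongside, solve with SHELXT (a separate program), and refine with SHELXL. Assign atoms from the density, treating the form as a proposal, and find missing ones among the difference peaks. Go anisotropic, then add hydrogens. CF3 and tetraethylammonium often need two positions, using PART, SADI and RIGU. Before splitting the CF3, check for three peaks or a ring of density. Two peaks around a planar carbon suggest a carboxyl group, since CF3 para to NH in such salts may hydrolyse over weeks in wet ethanol. Lone peaks about 2.8 Å from oxygen suggest water.

Update the weights, refine to convergence with ACTA, and run checkCIF. Aim for R1 around 5%, residual peaks below about 0.5 e/Å³, sensible ellipsoids, balanced charges and no unexplained A or B alerts.

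Check that bond lengths fit your labels (C–F is about 1.33 Å, carboxylate C–O 1.25 Å). If they disagree, request fluorine NMR and mass spectra of the crystals and any liquor in the vial before restraining anything.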